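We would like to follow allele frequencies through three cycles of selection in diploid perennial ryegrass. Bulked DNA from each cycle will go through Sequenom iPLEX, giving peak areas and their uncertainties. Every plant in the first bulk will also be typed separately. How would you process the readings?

Prepare two versions, one with raw areas and one with each area minus its uncertainty, floored at zero. Raw ratios can carry needless scatter: in Black Tiger shrimp, subtraction can sharply tighten homozygotes while heterozygotes barely move.

Compute B/(A + B) for plants and bulks. Convert bulk values by interpolating through (AA mean, 0), (AB mean, 0.5) and (BB mean, 1), clamping outside them, since heterozygotes alone cannot correct displaced homozygotes.

Adopt subtraction for ryegrass SNPs where clusters separate better and the first bulk matches its members at least as well. Otherwise, calibrate the unsubtracted readings.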